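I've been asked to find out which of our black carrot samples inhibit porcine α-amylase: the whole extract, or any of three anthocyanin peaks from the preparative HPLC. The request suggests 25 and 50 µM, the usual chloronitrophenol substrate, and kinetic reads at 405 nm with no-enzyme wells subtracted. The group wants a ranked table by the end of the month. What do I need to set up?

A table made straight from the plate could label real inhibitors inactive. Black carrot extract and several of its purified anthocyanins give rates at or above control at these doses, even after blanking. Yet the extract and at least one of those isolates inhibit by calorimetry at 100 µM. So I can't count on HPLC purification to protect me, and I need calorimeter time.

First I'll verify the anthocyanin concentration in all four stocks, or the ranking will mean little. For the plate, I'll give them an hour at assay pH and stop at 50 µM, as the pigments absorb at 405 nm. That is good housekeeping, but the misleading rates occur even so.

What one lab finds here isn't always what another finds, so I want to see how our samples behave. I'll make 0–35 µM chloronitrophenol standards with and without each sample at its working concentrations, keeping pH equal. If a slope changes, I'll divide that sample's absorbance rate by its own slope. I can't be confident that this gives the right rate, so those numbers stay in pencil.

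The essential part follows however the standards look. Anything with an unchanged or faster rate gets single-injection isothermal titration calorimetry. I'll put about 1 mM substrate in the cell at 37 °C, with or without 100 µM anthocyanin, add one shot of enzyme to about 5 nM, and record all the way back to baseline. If power starts lower and the reaction runs longer, the sample inhibits.

I also need cyanidin-3-glucoside at an identical dose, enzyme, substrate and pH. I shouldn't expect acylated pigments to win automatically, since even calorimetry puts the extract above that reference or below it, depending on the lab.

With only four samples, I'll run them all in the calorimeter, leave inhibition constants out, and head the table "Ranking at 100 µM."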